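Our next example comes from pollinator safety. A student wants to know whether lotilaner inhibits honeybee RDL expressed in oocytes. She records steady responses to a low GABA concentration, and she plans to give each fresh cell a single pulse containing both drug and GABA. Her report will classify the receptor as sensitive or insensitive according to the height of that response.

She needs more pulses, because an allosteric antagonist can enlarge the first response, which slow binding alone would never predict. Her design would label even Drosophila RDL insensitive. There, first contact with lotilaner and low GABA gives roughly 130% of control, and inhibition to roughly 70% comes afterward. Fipronil, by comparison, inhibits from the outset.

We cannot assume that bees share this pattern, since the evidence comes from flies. She should give two to five combined pulses, divide each peak by the last control peak, and report the first separately from the rest.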